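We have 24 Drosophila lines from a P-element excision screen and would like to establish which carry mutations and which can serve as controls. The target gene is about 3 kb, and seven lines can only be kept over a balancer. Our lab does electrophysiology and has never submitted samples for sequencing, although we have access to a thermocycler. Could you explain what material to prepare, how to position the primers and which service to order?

Screen all 24 lines by PCR, then order standard Sanger sequencing of the PCR products, usually $5 to $10 a read. You will also need an agarose gel rig.

1. Crush one fly per line in 50 µl of 10 mM Tris pH 8, 1 mM EDTA, 25 mM NaCl and fresh proteinase K at 200 µg/ml. Incubate for 30 minutes at 37°C, then 3 minutes at 95°C. Use homozygotes where possible, and include wild type and the parental insertion.

2. Find the insertion site on FlyBase, since deletions usually spread outward from it. With Primer-BLAST, design one pair about 300 bases either side and another about 2 to 3 kb either side, extended to include the whole gene and promoter. Make each primer around 20 bases with a melting temperature near 60°C.

3. Amplify 1 µl in 25 µl of master mix for 35 cycles, using a long range polymerase for the wide pair and the manufacturer's temperatures and times.

4. Run a gel. A wild type size suggests precise excision or a change too small to see, a smaller band a deletion, and a larger one leftover P-element. No band suggests a lost primer site or a large remaining insert, so try the wide pair, then move further out.

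5. Treat the seven balanced lines separately, because the balancer supplies a normal band. Look for an extra, smaller band and cut it out for sequencing. If there is none, rebalance over a GFP balancer and test nonfluorescent embryos or larvae.

6. Send products to a provider such as Azenta or Eurofins, choosing the unpurified PCR product option so they do the cleanup. Order both directions, with one primer per reaction. Reads cover about 800 bases, so choose nanopore amplicon sequencing for longer products.

7. Sequence the wide product too for intended controls and lines with an unexplained phenotype, even if its size looks normal. A line with a clean insertion site can carry an insertion or deletion of a few bases 1 to 2 kb away, though how often is unknown. Sequence the same region in the parental stock, amplifying each side of the element separately, to exclude existing polymorphisms.

8. Align the reads to the gene in Benchling, and confirm small changes with a fresh PCR and Sanger read. Controls should have a restored insertion site and match the parent everywhere else, while the best mutants lose coding sequence without touching neighbouring genes.

Cross the seven balanced lines to a deficiency for the region too, since their lethality or sterility could come from damage elsewhere. Keep any that fail to complement it, even if the insertion site is clean.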